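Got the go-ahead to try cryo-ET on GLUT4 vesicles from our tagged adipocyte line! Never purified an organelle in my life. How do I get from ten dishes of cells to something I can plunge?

I'd break the cells without detergent, spin out the large membranes, and capture the vesicles by the tag. It takes one long day. I'm assuming 3T3-L1 cells and a FLAG or cleavable GFP tag. Check that it faces the cytosol, because the common exofacial HA and myc tags are hidden inside vesicles.

1. Serum-starve well-differentiated cells for two hours to keep GLUT4 intracellular. Do everything afterwards at 4 °C.
2. Rinse and scrape into about 10 ml total of 20 mM HEPES pH 7.4, 250 mM sucrose and 1 mM EDTA with protease inhibitors.
3. Homogenise with 10 to 20 Dounce strokes, checking breakage under a microscope.
4. Spin at 1,000 g for 5 minutes and collect the liquid beneath the fat cake. Spin that at 16,000 g for 20 minutes and keep the supernatant.
5. Add NaCl to 100 mM and rotate for two hours with 50 to 100 µl of magnetic anti-FLAG or GFP nanobody bead slurry.
6. Wash four times in 20 mM HEPES and 150 mM NaCl, removing the sucrose, which spoils contrast.
7. Elute for an hour in 30 to 50 µl with 0.2 mg/ml 3xFLAG peptide or the appropriate protease.
8. Run the eluate over a small size-exclusion column, such as Superose 6, in wash buffer. Pool the void, where vesicles emerge, and concentrate to about 30 µl in a 100 kDa filter. This removes peptide, protease and stray proteins that can spoil contrast even after thorough washing. Losses at your scale may outweigh the gain, so freeze some pre-column eluate too and compare.
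9. Check by negative stain for vesicles around 50 to 70 nm.
10. Add buffer-exchanged 10 nm gold fiducials, apply 3 µl to glow-discharged holey grids, blot for 3 to 5 seconds and plunge that day.

Save a little of every fraction for a GLUT4 and IRAP western, and run untagged cells alongside once to check specificity.

Low concentration is the usual obstacle, so have grids with 2 nm continuous carbon ready and let the sample adsorb for a few minutes in humid air. If the tag is inaccessible or won't elute, pellet the step 4 supernatant at 200,000 g for an hour and run a sucrose or iodixanol gradient, accepting a more mixed population.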